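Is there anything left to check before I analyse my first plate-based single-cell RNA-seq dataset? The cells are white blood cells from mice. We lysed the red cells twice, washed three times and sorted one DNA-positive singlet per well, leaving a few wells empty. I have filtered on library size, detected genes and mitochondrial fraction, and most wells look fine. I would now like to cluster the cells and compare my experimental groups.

Give every well a haemoglobin score and carry it into your comparisons as a covariate. Convert counts to counts per million, add one, take logs, and average across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt.

Even with your preparation, around two wells in five may contain globin, occasionally at enormous levels. The sorter confirms that a nucleus is present but can miss an accompanying red cell or reticulocyte. Your filters miss it too, because the leukocyte provides plenty of genes. Globin then takes up reads and distorts expression estimates.

Plot histograms of the score and the four genes. Separate peaks, with the genes rising together, suggest co-sorted cells. An even background shared by your empty wells suggests ambient RNA. Split at the dips and fit the resulting tiers as a factor, or use the score itself if there are no dips.

Keep recognisable leukocytes with adequate non-globin depth, and confirm that neither clusters nor groups simply track the tiers. The frequency is not well established across laboratories, so count your own positive wells.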